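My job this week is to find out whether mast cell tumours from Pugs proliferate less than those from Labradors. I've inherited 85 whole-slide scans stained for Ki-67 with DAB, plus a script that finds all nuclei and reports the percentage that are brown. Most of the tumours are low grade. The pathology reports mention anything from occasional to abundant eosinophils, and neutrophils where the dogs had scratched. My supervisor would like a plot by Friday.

Brown nuclei on these slides can come from cycling mast cells, reactive stroma, or granulocytes that pick up a little stain nonspecifically. The script adds them together. With so few tumour cells cycling, an infiltrate could raise the score and masquerade as a breed difference. Dividing by area wouldn't remove those extra counts.

So I'll look at the granulocytes first. If they're blue, I expect simple dilution. If they're tan, I'll make dark nuclei per mm² of tumour my main measure.

After outlining tumours without ulcers, adnexa, big vessels or lymphoid aggregates, I'll bin nuclei by central mean DAB at 70, 120 and 170 (0 darkest, 255 lightest). Below 70 is provisionally strong. I'll move that boundary until it rejects granulocytes but keeps convincing tumour nuclei, checking overlays, hand counts and consistency between scans.

Cases with more than one inflammatory cell per ten tumour cells get flagged as unreliable, and I'll plot with and without them. I'll keep the percentages and all bins because pale cycling cells get missed. Dark nuclei are probably mostly tumour, but confirming that would take KIT double labelling.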